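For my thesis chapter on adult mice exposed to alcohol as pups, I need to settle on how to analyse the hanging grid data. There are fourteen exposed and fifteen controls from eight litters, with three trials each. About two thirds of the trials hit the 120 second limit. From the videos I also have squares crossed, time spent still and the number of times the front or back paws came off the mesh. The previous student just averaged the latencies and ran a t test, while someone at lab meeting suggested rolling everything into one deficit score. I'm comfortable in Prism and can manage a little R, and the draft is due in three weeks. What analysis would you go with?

I'd use a mixed effects Cox model, which handles the 120 second ceiling, repeated trials and littermates. Skip the composite, which would blur strength, coordination and activity.

1. Enter one row per trial, with completed trials censored. In R's coxme package, fit Surv(time, fell) ~ exposure + trial + (1|litter/mouse), and report the hazard ratio and confidence interval.
2. Analyse front and back paw releases as separate secondary outcomes, using negative binomial models in glmmTMB with the same random effects and log hang time as an offset. Don't assume back paw releases are errors, since well coordinated mice sometimes hang by their forepaws. Their meaning after alcohol exposure is uncertain, so check whether they go with climbing or early falls within each group.
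3. Describe crossings per minute and percentage of time still, and check whether weight differs between groups.

If the model won't converge, compare each litter's proportion of falls in Prism, paired if litters contained both treatments. If whole litters were exposed, your effective sample is nearer eight, so interpret a null result cautiously.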